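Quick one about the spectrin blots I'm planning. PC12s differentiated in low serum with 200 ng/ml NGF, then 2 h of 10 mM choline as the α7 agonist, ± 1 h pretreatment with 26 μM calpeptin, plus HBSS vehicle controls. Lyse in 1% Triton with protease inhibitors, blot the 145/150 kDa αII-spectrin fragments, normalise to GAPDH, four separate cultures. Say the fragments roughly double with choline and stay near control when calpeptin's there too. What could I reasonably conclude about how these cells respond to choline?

I think of this assay as coming from brain tissue and neurons, where it relies on abundant αII-spectrin and calcium-activated calpain. Differentiated PC12 cells have both, along with α7 receptors. The 150 kDa band can also come from caspases, but the 145 kDa band and calpeptin sensitivity together point to calpain.

Could I just be seeing injury? Choline chloride at 10 mM adds only about 20 mOsm, roughly 7%, and two hours is short, so substantial death seems unlikely. Brief calpeptin exposure at 26 μM is also ordinary, and toxicity would tend to increase breakdown, whereas here it returns to control. I don't think injury changes the reading.

I'm less sure which receptor is responsible, since millimolar choline can also act at muscarinic receptors. That limits the attribution to α7 without undermining the protease result.

I'd conclude that choline increases calpain-mediated spectrin cleavage in these cells, with about twice the fragment accumulation over two hours. That is consistent with α7-driven calcium signalling and doesn't itself imply cell death. To call it α7-dependent, I'd show that methyllycaconitine or α-bungarotoxin blocks the increase.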